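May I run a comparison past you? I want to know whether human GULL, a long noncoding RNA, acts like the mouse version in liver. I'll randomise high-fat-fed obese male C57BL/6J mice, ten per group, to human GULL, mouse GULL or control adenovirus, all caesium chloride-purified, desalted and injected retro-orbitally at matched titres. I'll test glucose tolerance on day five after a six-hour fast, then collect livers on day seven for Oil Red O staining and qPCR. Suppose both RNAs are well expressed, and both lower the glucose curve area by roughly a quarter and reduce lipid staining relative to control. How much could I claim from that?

If this result turned out to be wrong, I would first suspect the vector, since adenovirus inflames the liver and a sick mouse can eat less, lowering both glucose and liver fat. But the control mice receive the same vector at a matched titre, so the shared immune response is already in the comparison.

What that control cannot reveal is a difference between preparations, such as more defective particles or endotoxin per infectious unit. To produce this result, both GULL stocks would have to be sufficiently more toxic than the control to lower glucose area by a quarter and clear fat. With the same purification and desalting, I think that is unlikely. Body weight, food intake, serum ALT and a few inflammatory transcripts would readily expose illness on that scale.

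I also wonder about expression fading, but days five to seven fall within the usual window of strong hepatic expression, and your qPCR confirms that both RNAs are present at the end. Transience limits how long a benefit you can claim without undermining the one measured.

I would therefore claim that human GULL, like mouse GULL, improves glucose tolerance and reduces hepatic lipid staining when acutely overexpressed, predominantly in the liver, in obese male mice. That is good evidence of shared functional activity in this model. It does not yet establish equal potency, an identical mechanism, lasting benefit or the role of endogenous GULL in people.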